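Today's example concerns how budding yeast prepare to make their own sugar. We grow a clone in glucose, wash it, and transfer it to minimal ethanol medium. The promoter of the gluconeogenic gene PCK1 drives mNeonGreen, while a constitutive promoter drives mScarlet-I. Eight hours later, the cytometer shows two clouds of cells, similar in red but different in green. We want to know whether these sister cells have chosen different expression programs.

Use mScarlet-I to report PCK1, and divide its signal by forward scatter. Let me explain why that is worth a new strain.

When glucose goes away, some cells acidify strongly while their sisters stay closer to normal. Look up our two proteins and you'll find similar pKa values, so you might expect acidity to cancel in a ratio. In yeast, however, the reported values are about 5.4 for mNeonGreen and 4.0 for mScarlet-I. The fraction still glowing is approximately 1 / (1 + 10^(pKa − pH)). Put in pH 5, and you keep about a third of the green but nine tenths of the red. You can get our two clouds without changing transcription at all. Dividing by a control median moves both clouds together, and exchanging the colors just reverses the error.

So, first, build the red reporter and test it with a known stimulus, because a new fluorophore can change its behavior.

Second, discard doublets and budding cells, and divide each remaining cell's red height by its forward-scatter height, FSC-H. Size accounts for some, though not all, of the variation in general expression.

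Third, take constitutive green and red strains through the same transfer. Red should rise with FSC-H, and red/FSC-H should form one peak. If constitutive green forms two, our original clouds are no evidence of two programs.

Fourth, add pHluorin2 to the red reporter strain, leaving out mNeonGreen because their spectra overlap. Divide violet-excited by blue-excited green emission. Lower means more acidic. This check matters because quenching is an inference, and our arithmetic is only illustrative.

Finally, sample at about four and eight hours, fit a two-component Gaussian mixture to that pH signal, and compare red/FSC-H between the groups. If a difference remains, you may start discussing biology, bearing in mind that the acidic cells also grow less well.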